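Read hastily, an antibody's failure against HIV with a sugar restored at envelope position 289 means that it targets the gap which that sugar fills. Yet the mutation also shuts out antibodies to an adjacent site. Sorting them takes different mutations, read together. I take from this that a change can reach further than its label says.

Now for my colonies.

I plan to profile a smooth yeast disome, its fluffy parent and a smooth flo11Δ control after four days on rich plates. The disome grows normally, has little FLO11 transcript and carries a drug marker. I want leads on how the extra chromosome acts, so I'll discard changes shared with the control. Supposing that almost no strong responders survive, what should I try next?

My filter trusts one alteration to remove one thing. If it removes two, both sets of consequences get the same label. Smoothness is my sugar gap, and the adjacent site is probably feedback from Flo11, whose deletion represses its regulators TEC1 and MGA1 and shifts many other genes. My disome could share that response just by being short of Flo11. I'd be dismissing possible causes of smoothness as its consequences.

So I'll make two independent cis3Δ isolates, and check that they are smooth and keep most FLO11 expression in my background. Their profiles should show how little shape alone changes. Anything shared by the disome and flo11Δ but absent from cis3Δ goes back on my list, as consistent with reduced Flo11.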